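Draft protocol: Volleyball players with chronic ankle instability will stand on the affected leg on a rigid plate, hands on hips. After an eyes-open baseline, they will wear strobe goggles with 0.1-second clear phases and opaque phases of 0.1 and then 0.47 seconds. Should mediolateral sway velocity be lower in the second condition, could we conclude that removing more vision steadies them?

Comments: One adjustment here changes two features of the stimulus, and a response to such a pair cannot be credited to either alone. Occlusion climbs from 50% to 82.5% as flicker slows from 5 to 1.75 Hz. You could therefore credit lost vision with a benefit that comes from slower flicker, or simply from practice.

Goggle levels are not an ordered dose. Healthy sway plateaus by about 50% occlusion in this stance, and thin evidence suggests that unstable ankles fare worse at the faster setting, for reasons still untested. Revise as follows.

1. Report both quantities, and analyse the settings as categories.
2. Give half the players the slower setting first, and log failed attempts.
3. Before attributing anything to occlusion, compare 50% with 82.5% at a single frequency, using programmable goggles.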